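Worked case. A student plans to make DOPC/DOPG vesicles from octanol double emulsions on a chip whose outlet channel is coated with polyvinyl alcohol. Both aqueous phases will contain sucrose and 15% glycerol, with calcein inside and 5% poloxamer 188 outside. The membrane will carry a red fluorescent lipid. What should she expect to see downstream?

Octanol might be expected to cling to the outlet walls, but the hydrophilic coating guards against this. A subtler issue is the large dose of surfactant present while a fragile film forms, since it may stress the film through differences in tension. With 5% poloxamer, vesicles can burst as the octanol leaves. That warning belongs to glycerol-free recipes, where labs disagree and a small dye-retention check is needed.

Her solutions both contain glycerol, which places her within the customary formulation, where 5% is an established working level. She has no reason to lower it.

She should expect the octanol to gather into a side pocket and then separate, leaving red rings with green interiors. She can run the recipe as written and count those filled rings in the ordinary way.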